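One dihydropyridine cannot speak for the class

Two standard L-type calcium channel blockers can give opposite answers in the same tissue. In isolated mouse renal pelvis, 1 µM isradipine abolishes detectable Ca²⁺ waves within minutes. At the same concentration, nicardipine leaves their frequency and propagation largely intact, although it can reduce their amplitude at the distal end. Contractions also differ: at 10 µM, isradipine reduces or abolishes them, whereas nicardipine has little effect. With the usual single blocker, you would call the activity L-type dependent or independent according to which bottle you picked. Be alert whenever a conclusion about which channel drives spontaneous activity in intact tissue rests on one dihydropyridine.

The cause is unsettled. Isradipine may act partly by blocking T-type channels, and resistance to nicardipine may reflect reliance on Cav1.3 rather than Cav1.2. Alternatively, nicardipine may simply achieve less complete L-type block.

Compare nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle in separate preparations, each against its own baseline. A workable protocol for contractions uses tenfold steps from 1 nM to 10 µM, allowing ten minutes before each five-minute recording. For imaging, record ten minutes of baseline and twenty minutes at 1 µM. This design exposes the disagreement, although it does not identify the responsible channel.

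In this tissue, 1 µM TTA-A2 makes waves less frequent and shortens their travel without abolishing them, and 10 µM stops contractions. That supports a T-type contribution without telling you what isradipine is blocking. Measure wall movement as well as wave frequency and propagation, because irregular contractions can persist at an isradipine concentration that eliminates visible waves.

Whether the split extends to other dihydropyridines, tissues, species or living animals is uncertain, so run the comparison in your own preparation before trusting a single drug. If both dihydropyridines suppress activity at submicromolar concentrations, take that as support for L-type dependence. If they disagree, report the result by drug, such as "isradipine-sensitive, nicardipine-resistant waves", and leave the channel unassigned.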